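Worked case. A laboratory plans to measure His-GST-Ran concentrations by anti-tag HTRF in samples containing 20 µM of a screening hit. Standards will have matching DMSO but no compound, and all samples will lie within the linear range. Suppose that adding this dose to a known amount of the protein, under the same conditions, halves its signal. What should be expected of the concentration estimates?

A hook effect from excess protein is excluded by working in the linear range. More interesting is that the interference test contains a potential drug target. Such a test may respond to real binding as well as to faulty detection, possibly because ligands alter association between GST-linked molecules. In hit triage, calling that response an artefact can lose a true binder.

This compound may indeed bind Ran. Here, however, nobody is deciding its worth as a lead. The question is whether signal still reports protein concentration, and the samples contain the same construct and dose as the test. Either mechanism depresses their signal relative to the standards, so distinguishing the two cannot change the answer.

The estimates will be too low, by about half near the tested protein concentration. Read the result as an ordinary failed recovery test, and prepare the standards in the same mixture as the samples, compound included.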